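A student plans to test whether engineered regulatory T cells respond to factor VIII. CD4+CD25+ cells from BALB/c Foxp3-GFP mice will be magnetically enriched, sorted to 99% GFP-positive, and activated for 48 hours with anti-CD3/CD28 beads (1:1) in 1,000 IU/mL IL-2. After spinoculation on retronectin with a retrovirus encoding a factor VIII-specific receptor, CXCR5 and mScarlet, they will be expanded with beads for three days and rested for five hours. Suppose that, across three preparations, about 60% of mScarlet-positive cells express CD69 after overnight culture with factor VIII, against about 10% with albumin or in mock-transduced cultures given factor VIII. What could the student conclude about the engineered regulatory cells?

I notice that bead expansion and retroviral transduction were worked out largely on conventional T cells, and rely on the cells dividing readily. Regulatory cells divide more slowly and make almost no IL-2, so could the 1% of contaminants take over? Here, strong CD3/CD28 stimulation and 1,000 IU/mL IL-2 supply what regulatory cells need, and culture lasts only five days. To account for a 50-point rise in CD69, contaminants would have to make up at least half of the transduced cells, which requires about a hundredfold advantage, or six to seven extra doublings. A rough allowance of two or three extra doublings gives only 4–8%. Even somewhat better transduction would leave them well short, and sorted regulatory cells mostly retain Foxp3 over this interval.

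The CD69 assay also relies on cells being quiet enough to show induction, and five hours is a short rest after beads. However, lingering activation or tonic receptor signalling would appear with albumin too, and that background is only about 10%. The similarly low value in mock-transduced cultures given factor VIII argues against nonspecific stimulation by the protein preparation. Neither explains a sixfold difference.

I think the student can conclude that the engineered regulatory cells recognise factor VIII and are activated by it in a construct-dependent way, most reasonably through the introduced receptor. About 60% are CD69-positive, roughly 50 points above background. Checking GFP within the mScarlet gate in the same flow data would readily confirm their identity. The result establishes antigen responsiveness, while suppression and CXCR5-directed migration would need their own assays.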